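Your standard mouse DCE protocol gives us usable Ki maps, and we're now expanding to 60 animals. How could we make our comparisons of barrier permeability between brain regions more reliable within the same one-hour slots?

The best investment is usually correcting flip angle and T1 in each animal, because those errors vary across the brain and won't average out with 60 mice. If you aren't already doing so, fit a short B1 map and a T1 map before injection, taking time from anatomical scans and cannulating the next mouse on the bench. Use volume transmit if available, and keep head position, pump injection, temperature and anaesthetic depth consistent.

Register to an atlas and preselect a few reasonably large regions. Bring the labels into native space, erode them by a voxel, and exclude ventricles, large vessels and circumventricular organs. Spill from choroid plexus particularly inflates hippocampal values. Fit each region's average curve with Patlak over a fixed window, keeping negative estimates.

Compare regions within animals using a mixed model, with mouse as a random effect, and randomise groups across days. Report plasma volume (vp) alongside Ki, and regional contrasts with and without vp as a covariate, since a region with more capillary surface has higher Ki at the same permeability. Wider vessels hold more plasma per unit surface, so a difference that vanishes after adjustment could still reflect leakier vessels. How well vp tracks surface varies, so check it against surface density from CD31 staining in a subset.

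Before scaling up, scan three or four mice with saline instead of contrast. Any regional pattern in their apparent Ki reveals drift or motion. Left versus right agreement in your existing data is a free check on precision, and tells you which small regions to merge.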